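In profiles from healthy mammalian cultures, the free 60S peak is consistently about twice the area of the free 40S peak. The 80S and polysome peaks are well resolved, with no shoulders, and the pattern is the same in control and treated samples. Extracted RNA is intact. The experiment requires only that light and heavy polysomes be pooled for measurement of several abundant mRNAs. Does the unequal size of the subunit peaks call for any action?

No, this is normal. The 60S subunit contains nearly three times as much RNA as the 40S, so it absorbs much more at 254 nm even when the two are present in equal numbers. An area ratio of around two is unremarkable, particularly with intact RNA, no halfmer shoulders and no change on treatment.

Go ahead and pool, typically two to three ribosomes for light polysomes and four or more for heavy. Set the boundaries from each trace, since peaks can drift between tubes, and add an equal amount of spike-in RNA to each pool before extraction to correct for recovery.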